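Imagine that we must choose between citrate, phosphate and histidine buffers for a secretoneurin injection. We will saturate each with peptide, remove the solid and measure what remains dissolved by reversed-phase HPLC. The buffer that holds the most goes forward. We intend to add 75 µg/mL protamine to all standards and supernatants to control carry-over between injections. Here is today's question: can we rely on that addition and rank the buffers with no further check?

Is it a workable recipe? Yes. Can we skip checking? No. The reports concern an acidic 33-residue peptide on C18, and secretoneurin matches that description. They describe carry-over at high concentrations, less of it with more protamine, and good separation of the two peaks. They do not establish that the spike removes every trace or is the best remedy. Nor can we fall back on the gradient, since carry-over reportedly survives 98% acetonitrile. Any residue could flatter a poor buffer injected after a good one.

So begin unspiked, because protamine may coat the instrument. Get a clean blank, then inject the top standard, water and 75 µg/mL protamine alone. Once both blanks are clean, repeat with the standard spiked. You are looking for obvious carry-over to become negligible, or for the standard's area to rise, with clear solutions and resolved peaks.

If you see that, spike everything after removing the solid and verify recovery in a real supernatant. If not, omit it and try needle washes for any residue, blanking until clean. Either way, we put blanks after our concentrated injections before ranking the buffers.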